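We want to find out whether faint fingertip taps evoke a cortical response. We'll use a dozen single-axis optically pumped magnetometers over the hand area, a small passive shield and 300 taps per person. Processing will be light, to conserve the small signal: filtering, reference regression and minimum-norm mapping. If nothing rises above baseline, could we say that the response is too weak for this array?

That null would come from an analysis designed to lose as little signal as possible. Such caution can hide an effect, because removing dominant noise often requires sacrificing signal that resembles it.

Here, nearly uniform interference can outlast regression and bury a recoverable response, so you might blame the array unfairly. With median nerve stimulation, subtracting uniform fields can improve detection and localisation despite costing half the sensor amplitude. Your taps may benefit too.

Plan to include that subtraction, first-order homogeneous field correction, after regression, and assess it by signal-to-noise ratio. Remove bad channels first, correct the lead field as well, and reduce the rank by three. Analyse a separate block of firm taps both ways. If correction improves the ratio across participants, with a maximum near the hand area, use it for the faint taps even though the traces are smaller.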